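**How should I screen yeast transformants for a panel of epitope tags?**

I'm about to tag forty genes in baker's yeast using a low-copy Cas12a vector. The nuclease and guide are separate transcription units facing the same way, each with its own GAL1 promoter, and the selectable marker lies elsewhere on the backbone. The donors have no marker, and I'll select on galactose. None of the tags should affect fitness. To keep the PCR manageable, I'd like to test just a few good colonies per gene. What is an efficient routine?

The usual routine is to take the biggest colonies, but with your vector that is likely to enrich for cells that have thrown out the nuclease. On centromeric SpCas9 plasmids with two GAL1 promoters, the promoters recombine and delete Cas9 while the marker keeps working. Large colonies then carry an insertion only about 5% of the time, whereas small ones reach up to 90% with a good guide. The extra growth might reflect avoiding arrest after DNA cutting, or perhaps saving the expense of nuclease production.

Your vector has the same repeats, so I would expect a similar bias with Cas12a, though the percentages could differ. Choosing small colonies costs almost nothing, and forty genes justify a quick pilot.

1. Transform for one target, preferably with a guide you trust. One suitable schedule is 4 days at 30°C on selective plates with 20 g/L galactose.

2. From a single plate with well-spaced colonies, take 8 to 12 small ones and 8 to 12 large ones. Patch them on the same medium for 1–2 days at 30°C, keeping track of their original size.

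3. Genotype all of them by PCR across the tagging site, and sequence the positives.

4. Test several from each group by PCR for the Cas12a cassette, using the original vector as a positive control.

5. Compare the groups. If the large colonies lack both cassette and tag while small ones are tagged, the rule applies to your vector. If both groups edit equally well, size is no help. If neither edits, try another guide, because colony choice cannot rescue a bad one.

Don't reject a tag because its colony is small. Judge growth after the plasmid has been lost, when a harmless tag should make no difference.

Unless the pilot contradicts it, pick small colonies for all forty genes and confirm each strain by PCR and sequencing.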